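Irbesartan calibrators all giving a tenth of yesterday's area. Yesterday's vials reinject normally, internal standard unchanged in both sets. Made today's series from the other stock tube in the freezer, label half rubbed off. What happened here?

Most likely the other tube is ten times more dilute than you assumed, such as a 100 µg/mL intermediate in place of a 1 mg/mL stock. Yesterday's vials clear the instrument, and the steady internal standard argues against injection problems or suppression. A consistent factor across the series points to the stock or the first dilution.

The next possibility is a slip in that first dilution, such as 10 µL pipetted instead of 100. Less likely, irbesartan came out of solution in the freezer or the tube was sampled before it had fully thawed and mixed. It is poorly soluble in water, so this matters most if the solvent is partly aqueous.

To tell them apart, bring both tubes to room temperature, look for solids, then sonicate and vortex. Make the same mid-level standard from each and inject them beside yesterday's vial. If the suspect tube still gives a tenth, it is a weaker solution. If they now agree, the cause was dilution or mixing, and a fresh series should fix it.

Either way, retire the half-labelled tube and remake the calibrators from yesterday's stock, or from a fresh weighing if that has run out. Don't rescue today's curve with a correction factor. Any samples calculated against it will read about ten times too high, so rerun them with the new series and an independently prepared QC.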